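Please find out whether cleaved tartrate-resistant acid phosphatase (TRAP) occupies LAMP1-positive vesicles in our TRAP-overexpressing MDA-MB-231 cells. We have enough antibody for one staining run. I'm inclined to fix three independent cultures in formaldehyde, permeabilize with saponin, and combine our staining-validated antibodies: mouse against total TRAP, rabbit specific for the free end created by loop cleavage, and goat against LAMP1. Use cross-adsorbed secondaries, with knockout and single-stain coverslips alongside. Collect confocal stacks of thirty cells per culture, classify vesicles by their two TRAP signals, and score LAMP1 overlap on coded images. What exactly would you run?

For cleaved TRAP to show inside a LAMP1 vesicle, it has to stay put during fixation, keep its new end intact, and be reached by antibody across the vesicle membrane. Formaldehyde should retain a luminal protein, and saponin, kept in the antibody buffers as usual, should give access. Lysosomal peptidases could trim the free end, but the rabbit antibody's staining validation makes wholesale loss unlikely. I would still read a vesicle with only total TRAP signal as having no detectable cleavage.

Could I see overlap that isn't there? The knockout will expose nonspecific TRAP staining, and the single stains will expose bleed-through. Perinuclear crowding could merge neighbors, but stacks let me score resolved vesicles in three dimensions. Overexpression might push TRAP into lysosomes, but these cells are the ones I'm asking about.

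What I have taken for granted is that the LAMP1 channel reports only LAMP1. That primary is goat, and many anti-mouse and anti-rabbit secondaries are raised in goat. If mine are, the anti-goat will bind them and paint apparent LAMP1 onto TRAP vesicles. Cross-adsorption cannot prevent this, since goat IgG is its intended target. The knockout would look clean, as would single stains given only their matching secondary. My secondaries may already be suitable, but the wrong host could spend my only run on a convincing false positive.

I'll run the three cultures as planned, using cross-adsorbed secondaries all raised in donkey, with a matching donkey serum block, and giving each single-primary coverslip the full secondary mixture. From thirty coded stacks per culture, I'll report the fraction of cleaved-TRAP vesicles that are LAMP1-positive beside the same fraction for total-only vesicles, with the culture as the replicate.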